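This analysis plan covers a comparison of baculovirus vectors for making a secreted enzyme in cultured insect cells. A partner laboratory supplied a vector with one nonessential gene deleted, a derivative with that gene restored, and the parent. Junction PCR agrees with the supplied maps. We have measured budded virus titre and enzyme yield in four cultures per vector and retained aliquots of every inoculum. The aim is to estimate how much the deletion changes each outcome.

Before estimating any effect, we will test whether the vectors share a background. Plaque purification, passage and tube mix-ups can leave differences that create, inflate or mask an effect. Neither junction PCR nor replicate cultures can exclude them.

We will sequence the complete genome of each retained inoculum without further passage and map the reads to a common reference. We will check the deletion's endpoints and search for substitutions, indels, larger losses and foreign DNA. Unresolved repeats will be listed.

A table will give each variant's coding consequence and its frequency in each stock, calculated as supporting reads over total reads at that position. Intermediate values will flag possible mixtures. Unshared variants will receive most attention, since shared ones cannot alone explain a difference.

We will attribute differences in titre and yield to the deletion only against a control that otherwise matches, whether restored or parental. Failing that, the pair will be rederived from one clone, resequenced and reassayed. A mismatch will make the existing estimates provisional without disproving them, because many background mutations have no detectable effect.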